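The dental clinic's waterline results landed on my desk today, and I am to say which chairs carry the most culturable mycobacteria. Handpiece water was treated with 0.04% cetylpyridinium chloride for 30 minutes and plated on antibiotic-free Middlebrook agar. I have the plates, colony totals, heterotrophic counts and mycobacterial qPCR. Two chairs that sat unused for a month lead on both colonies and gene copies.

I should identify colonies before ranking chairs, starting where heterotrophic counts are high. In stagnant water, enough competitors can survive pretreatment that under a tenth of colonies are mycobacteria, against three quarters or more in cleaner water. The qPCR cannot vouch for them, since stagnation can raise both groups.

I'll randomly pick at least 10% per sample for MALDI-TOF, multiply that sample's count by its confirmed fraction, and report both figures. Dental lines may differ from taps, so I need my own fractions. If confirmed counts are low despite high qPCR, I'll flag the culture as compromised.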